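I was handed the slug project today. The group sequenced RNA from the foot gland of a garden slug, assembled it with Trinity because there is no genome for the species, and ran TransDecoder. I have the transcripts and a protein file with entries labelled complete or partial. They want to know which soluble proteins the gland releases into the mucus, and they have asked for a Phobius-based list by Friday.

My first thought is to keep whatever has a signal peptide, but that assumes the starts are right. TransDecoder can begin upstream of the real start, even in an ORF it calls complete. A signal peptide then sits too far inside, Phobius may call it a transmembrane helix, and I would throw away a mucus protein.

So I will run everything, including the 5′-partials, and pull out entries with no signal peptide but a helix beginning within roughly 70 residues. That window is untested, so I will widen it if rescues are still common at its edge. For each entry, I will search upstream from the helix to the nearest methionine, delete everything before it, and rerun Phobius. The edit stays only if a signal peptide appears. Entries without such a methionine get marked unresolved.

Only after merging rescues with the original positives will I remove proteins with remaining helices. Since a shortened membrane anchor could fool me, I will flag every rescue and check that its homologs begin near my new start.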